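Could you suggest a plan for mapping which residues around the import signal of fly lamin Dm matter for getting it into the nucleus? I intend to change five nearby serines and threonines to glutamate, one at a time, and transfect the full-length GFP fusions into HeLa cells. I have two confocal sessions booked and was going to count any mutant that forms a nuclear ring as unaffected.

Rings alone could make you discard an important residue. In human cells, at least one phosphomimetic there is mainly nuclear with its CaaX farnesylation motif intact, yet predominantly cytoplasmic without it, while wild type still reaches the nucleus.

Make all five mutants and wild type with working and disabled CaaX. Image all twelve in HeLa, scoring cytoplasmic signal alongside rings. Disabling CaaX itself weakens rim targeting, so compare each mutant with its corresponding wild type at similar expression. Mark a position as having no detected effect only if it passes both comparisons.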